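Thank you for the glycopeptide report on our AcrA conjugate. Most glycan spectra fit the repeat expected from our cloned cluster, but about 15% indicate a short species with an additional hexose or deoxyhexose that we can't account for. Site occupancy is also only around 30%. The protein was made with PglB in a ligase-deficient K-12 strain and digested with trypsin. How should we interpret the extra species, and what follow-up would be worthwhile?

The extra species most likely reflects a host enzyme modifying your glycan. For a hexose, the main suspect is the K-12 prophage glucosylation system gtrABS (yfdGHI), followed by leftover O16 transferases. For a deoxyhexose, suspect rhamnose added by WbbL, although this is normally inactive in K-12 unless restored. A cluster transferase acting on the wrong substrate, or an incomplete second repeat, is also possible.

Start with the existing spectra. Hexose adds 162.053 Da and deoxyhexose 146.058 Da, and the fragment series may locate the addition. Check that the species has its own retention time, since in-source fragmentation can shorten longer glycans. The 15% is not a molar fraction, because short glycopeptides are detected much more readily.

Next, check your strain's genotype and repeat the analysis after deleting gtrABS for a hexose, or the residual O16 genes wbbH through wbbL for a deoxyhexose or a persistent hexose, provided your pathway doesn't borrow them. Monosaccharide analysis can identify the sugar, with NMR worthwhile if this is a vaccine candidate.

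Occupancy of 30% is unremarkable for PglB and may be a separate issue. It may be underestimated, since glycopeptides ionise poorly and long chains go unseen, so check each site separately and compare with an anti-carrier blot. If it really is low, the wbbH through wbbL deletion is worth trying here too, because these genes can suppress glycosylation in some systems even without the ligase. Any benefit with PglB is uncertain, so compare occupancy and conjugate yield in both hosts under identical conditions. You can also reduce AcrA expression and try induction at 25 to 30 °C. If that fails, add terminal sequons or remove free carrier by anion exchange.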